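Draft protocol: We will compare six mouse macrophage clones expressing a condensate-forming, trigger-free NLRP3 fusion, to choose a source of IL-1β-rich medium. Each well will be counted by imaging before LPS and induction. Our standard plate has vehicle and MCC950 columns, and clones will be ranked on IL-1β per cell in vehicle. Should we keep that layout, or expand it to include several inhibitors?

Comments: Uneven seeding is the obvious concern, but counting every well takes care of it. More interesting is the pairing of a forcibly clustered protein with a drug that holds its resting shape. Clustering probably loosens that shape, which would explain why such NLRP3 fusions resist MCC950 while still using their NACHT domain.

That may well happen on this plate. To mislead you, however, the drug response has to enter a decision, such as whether signalling bypasses NACHT. Your ranking uses only vehicle wells, so the same clone wins whether MCC950 blocks everything or nothing. Keep the standard layout.

1. Seed and count all six clones.
2. Treat the columns as usual, then add LPS and inducer.
3. Collect supernatants about 11 hours later and measure IL-1β.
4. Choose the clone with the highest output per cell in vehicle.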